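Cells can have plenty of fuel and still underperform for want of something else, and the observer may conclude that they can do no better.

Serum is often ultrafiltered to remove its vesicles before being fed to stem cells. The filter also retains most of the protein and much growth factor activity, so the cells grow poorly and release fewer vesicles of their own.

Fecal bacteria kept in diluted fecal fluid take up almost none of a label for new DNA, probably because the fluid cannot support replication. Mix it equally with rich broth and labeling returns. In each case, a sensible-looking liquid conceals what the cells can do.

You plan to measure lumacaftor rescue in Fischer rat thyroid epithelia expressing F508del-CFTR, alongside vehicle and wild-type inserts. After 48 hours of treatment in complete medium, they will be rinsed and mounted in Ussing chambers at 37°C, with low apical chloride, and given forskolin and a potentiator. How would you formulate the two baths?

Designing a solution from scratch means choosing what the cells go without, and any omission they feel may be scored as inability.

| Case | Liquid | Shortfall | Misreading |
|---|---|---|---|
| Stem cells | Filtered serum | Growth factors | Poor producers |
| Bacteria | Fecal fluid | Probably nutrients | Unable to divide |
| Epithelia | Minimal saline | Phosphate | Weak corrector |

The last row rests on measurement, since analogy cannot identify the ingredient. Phosphate-free baths reduce rescued current about fourfold in these cells without detectably affecting wild-type, so percent rescue falls too. Unlike a growth deficiency, this is not prevented by rich culture medium. The supply must be present during recording.

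Put 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ in both baths, counting their 4.9 mM potassium toward your total. Lower apical chloride with sodium gluconate, because phosphate helps only when apical sodium is present. Store calcium and phosphate stocks separately, adjust to pH 7.4 at 37°C after mixing, and record all three groups in identical solutions.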